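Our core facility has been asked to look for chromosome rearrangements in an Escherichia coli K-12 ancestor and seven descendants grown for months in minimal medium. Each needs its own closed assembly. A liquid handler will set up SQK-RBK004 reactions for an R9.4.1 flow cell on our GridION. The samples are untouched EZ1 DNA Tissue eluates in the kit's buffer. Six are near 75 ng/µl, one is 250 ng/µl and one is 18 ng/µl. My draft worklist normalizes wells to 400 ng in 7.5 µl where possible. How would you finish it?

Your worklist needs a volume ceiling that overrides the mass target. As drafted, it would transfer about 5.3 µl from most tubes, and the weakest sample would bring the most buffer. EZ1 buffer is reported to inhibit rapid library preparation beyond 2 µl per reaction, with sodium azide a possible cause. That happens in the well, so automation and a GridION offer no protection.

First, add a column for the elution liquid. Assign a ceiling of 2 µl to EZ1 buffer and 7.5 µl to water.

Second, calculate the transfer as MIN(ceiling, 400/concentration), and the water as 7.5 minus the transfer. Your six typical samples get 2 µl plus 5.5 µl of water. The strongest gets 1.6 µl plus 5.9 µl. Confirm that the handler dispenses such small volumes accurately.

Third, multiply transfer by concentration and pass anything at roughly 125 ng or above, since that much can yield a closed chromosome. Seven samples pass, at about 150 or 400 ng. Do not route them to cleanup for a low A260/230 alone, which this buffer causes by itself.

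Fourth, pull out the weakest sample, which would supply just 36 ng. Bind the eluate to 1× AMPure beads, flicking to mix, then wash and recover it in about 20 µl of water. Requantify it and enter it again with the water ceiling.

Fifth, use the four free barcodes to test the ceiling, because it is poorly documented. Prepare one extract at several larger volumes alongside a bead-cleaned portion, and compare yields.

Finally, collect at least 50× per clone. Flag barcodes under about 30×, or with a mean read length under 2 kb or an N50 under roughly 3 kb. Try a second assembler on anything Flye leaves open, and reassess these settings if you change buffer or kit chemistry.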